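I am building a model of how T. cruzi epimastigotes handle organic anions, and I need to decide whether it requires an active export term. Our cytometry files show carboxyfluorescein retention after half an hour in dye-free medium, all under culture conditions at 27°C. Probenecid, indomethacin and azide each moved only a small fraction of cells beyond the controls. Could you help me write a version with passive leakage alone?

Retention data reveal a pump only when controls lose enough dye to separate from inhibited cells. At 27°C they may not, whereas at 37°C these treatments can shift roughly a third to half of cells, though strains may differ.

Before dropping active export, repeat at 37°C alongside 27°C. Use about 7.5 mM probenecid, 600 µM indomethacin, or an hour's pretreatment with 40 mM azide in glucose-free PBS. Compare each with its matched control, checking viability and starting fluorescence. If inhibition appears, keep the term, but estimate its insect-temperature size from the 27°C arm.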